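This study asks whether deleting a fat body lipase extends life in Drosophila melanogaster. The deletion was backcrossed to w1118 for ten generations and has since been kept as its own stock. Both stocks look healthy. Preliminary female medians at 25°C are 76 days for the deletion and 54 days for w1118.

A 54-day control may be sick. Symptomless Nora virus is common, survives backcrossing, and, on limited evidence, can create apparent gains of 30–60% by shortening control life. We will test aged flies from both stocks by RT-qPCR. If either is positive, embryos from both get 3% bleach for three minutes, two one-minute distilled water rinses, and fresh food without feces from untested flies. We will retest after two generations and in every aged cohort, because reinfection happens. Only a gap persisting across three clean cohorts will justify pursuing the gene.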